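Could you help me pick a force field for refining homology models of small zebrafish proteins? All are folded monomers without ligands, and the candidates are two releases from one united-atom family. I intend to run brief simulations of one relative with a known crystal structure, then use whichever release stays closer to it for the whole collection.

Test about five dissimilar proteins of known structure, with three matched runs per release. Among related GROMOS force fields, protein choice and starting velocities outweigh the force field in brief runs, so look for the same with your pair. Compare RMSD, hydrogen bonds, surface area, secondary structure and any NOE violations within each protein.

If proteins disagree, try more of them in a mixed-effects model, with force field fixed and protein and nested replicate random. If metrics disagree, report the size of each gain and loss. If one release leads throughout, adopt it provisionally.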